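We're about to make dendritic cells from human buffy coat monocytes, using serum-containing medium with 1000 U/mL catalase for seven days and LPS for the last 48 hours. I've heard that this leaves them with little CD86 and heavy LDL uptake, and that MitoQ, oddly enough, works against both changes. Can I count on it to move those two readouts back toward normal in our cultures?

Yes. In these cultures MitoQ raises CD86 and reduces LDL uptake, though that need not mean complete restoration. Catalase takes about a third off medium H₂O₂, yet the intracellular oxidant signal grows by some 60%, and those oxidants contribute to both changes.

Give each donor's catalase-treated and untreated cells vehicle, 20 nM MitoQ or 10 µM diphenyleneiodonium. On day 7, pair supernatant Amplex with cellular CellROX, and confirm that the phenotype shifts as the signal falls in viable cells. Include all six groups in your first run.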